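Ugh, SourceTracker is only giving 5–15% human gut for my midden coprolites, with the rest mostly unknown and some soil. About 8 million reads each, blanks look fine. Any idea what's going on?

My best bet is that your sources don't match your samples. A large unknown fraction means SourceTracker can't explain the community from what you gave it. Eight million reads is plenty, and clean blanks argue against lab contamination.

In a midden, I'd first suspect that some are from dogs. Map competitively against human and dog, or run coproID, and check that the host reads show ancient damage. Abundant bone fragments also favour dog.

Next, if your gut references are industrialised, such as HMP, they underrepresent the Prevotella and Treponema common in ancient people. Rerun with ten to twenty samples each of non-industrialised human, dog, pig and ruminant faeces, plus published palaeofaeces, all processed exactly like yours. Hold out a well-preserved human palaeofaeces sample as a sink. If that also scores low, the problem is your setup.

Otherwise it's probably real decay, which is common in middens, and decomposers are poorly represented by ordinary soil. Add compost and, ideally, sediment from the midden itself. The quickest clue is your top twenty taxa: gut anaerobes suggest missing references, while Streptomyces, Bacillus and the like suggest overgrowth.

If the gut fraction stays low, drop those samples from whole-community comparisons. You can still report individual gut taxa with convincing damage, and use host DNA, parasite eggs or bile acids to investigate the depositor, though human-like bile acids alone may not rule out a dog.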